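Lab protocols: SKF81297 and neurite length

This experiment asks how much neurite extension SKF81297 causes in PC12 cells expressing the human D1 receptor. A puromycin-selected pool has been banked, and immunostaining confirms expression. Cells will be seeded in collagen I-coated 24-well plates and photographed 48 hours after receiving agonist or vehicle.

1. Grow and seed cells in 10 µM haloperidol to block D1. Even selected pools otherwise extend neurites, apparently through their own dopamine, obscuring agonist effects.
2. Wash thoroughly the next day, because residual antagonist opposes SKF81297.
3. Keep 10 µM reserpine in both groups throughout. It depletes dopamine, preventing spontaneous outgrowth from resuming.
4. Add 10 µM SKF81297 or vehicle. After 48 hours, subtract vehicle from agonist neurite length per cell.
5. Confirm healthy cells, a low baseline and a clear response, since these doses rest on one line.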